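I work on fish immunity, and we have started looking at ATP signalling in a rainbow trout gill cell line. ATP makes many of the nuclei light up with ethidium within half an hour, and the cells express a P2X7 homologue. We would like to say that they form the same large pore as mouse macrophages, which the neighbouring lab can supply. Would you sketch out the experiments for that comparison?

Build the comparison around whether TO-PRO-3 gets in. Ethidium is small and can cross membranes that keep this larger dye out, so trout and mouse cultures could have equal ethidium counts with quite different permeability.

First confirm that your selective antagonist works in trout by showing that it reduces an ATP response dependent on extracellular calcium. Then test each dye separately in both species with vehicle, ATP, and ATP plus antagonist. Collect images every few seconds throughout your half hour, with stable pH and a temperature each culture tolerates. Ignore detaching cells, and set each dye's cutoff three standard deviations above its vehicle mean. Compare how many cells cross it and how soon, remembering that temperature also affects timing.

Blockable uptake of both dyes would support your claim. If the macrophages admit both and the gill cells admit only ethidium, try more ATP or a longer exposure. Persistent exclusion means ethidium permeability with no large pore detected in those conditions. If the macrophages also exclude TO-PRO-3, repair the assay first.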